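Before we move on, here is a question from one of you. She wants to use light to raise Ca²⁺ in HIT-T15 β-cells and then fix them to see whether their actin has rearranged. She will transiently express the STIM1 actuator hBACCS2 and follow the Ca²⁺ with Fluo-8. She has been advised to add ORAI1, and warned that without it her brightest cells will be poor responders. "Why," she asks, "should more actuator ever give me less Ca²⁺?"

I can answer half of that firmly. The actuator has no pore of its own. It works by opening Orai channels, and activation depends on the ratio of STIM1 to Orai. In strongly expressing HIT-T15 cells, the supply of usable Orai limits the response.

Now, you might expect a shortage of channels to produce a plateau. In these cells the response actually falls as the reporter gets brighter, and why it falls is unsettled. Fortunately, adding the channel helps whatever the reason. And if a friend tells you the actuator is fine alone in HEK293T, your friend is right. Nearly all those cells respond, and extra ORAI1 adds nothing, which makes them no guide to this line.

So let us write her protocol. First, she matches the human actuator with the human channel on one transcript, hBACCS2-IRES-ORAI1-IRES-mCherry. Underline that step, because it is the one that gets many cells responding across the expression range.

Second, 24–36 h after transfection, she loads the cells with 2.5 μM Fluo-8/AM in the dark. Third, she puts them in room-temperature Ringer's solution containing 2 mM CaCl₂ and images at 488 nm and 0.2 Hz. The same light switches on the actuator and excites the dye.

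Fourth, she calculates each cell's ΔF/F at 100 s, which is the rise in fluorescence divided by the starting fluorescence. Fifth, she counts and excludes cells with high resting Ca²⁺ or responses beyond the dye's range. Nonresponders stay in, since dropping them would flatter the result.

Finally, which cells should she examine for actin? A strong red signal tells her about expression, whereas her question depends on Ca²⁺. She should transfect the construct that includes ORAI1, plot ΔF/F against mCherry, and study actin in the expression range that gives strong measured responses.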